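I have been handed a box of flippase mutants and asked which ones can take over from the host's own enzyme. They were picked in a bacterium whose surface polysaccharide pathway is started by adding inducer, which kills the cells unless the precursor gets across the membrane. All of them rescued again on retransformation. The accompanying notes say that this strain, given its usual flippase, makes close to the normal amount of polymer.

I should retest every mutant with the initiating enzyme under its own promoter. That nearly normal yield came from an efficient flippase, so it cannot tell me how much harder native expression will be on a feeble one. Most could fail.

I will install each allele at the native flippase locus while an induced spare protects the cells, then compare colony counts and sizes with the spare on and off, beside native and unmutated controls. I will call a mutant a replacement only if growth and polymer persist after deleting the spare.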